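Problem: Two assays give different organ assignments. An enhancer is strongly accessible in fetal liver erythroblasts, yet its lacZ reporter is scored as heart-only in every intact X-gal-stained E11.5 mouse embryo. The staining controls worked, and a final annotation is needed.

Possible cause: Surface inspection can miss liver signal even in clear-cut specimens. The organ's natural colour and location under the heart are the likely reasons.

Remedy: Withhold the negative call and section independent embryos. Xylene can strip out the stain, so go from ethanol into wax through paraffin:alcohol mixtures, and dewax without it too. Inspect 5 µm sections of both organs without counterstain, checking erythroblasts and survival of the heart signal. Require cellular staining above nontransgenic background on two or more sections. Accessibility alone does not establish activity. Check other heart-positive or liver-accessible constructs next.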